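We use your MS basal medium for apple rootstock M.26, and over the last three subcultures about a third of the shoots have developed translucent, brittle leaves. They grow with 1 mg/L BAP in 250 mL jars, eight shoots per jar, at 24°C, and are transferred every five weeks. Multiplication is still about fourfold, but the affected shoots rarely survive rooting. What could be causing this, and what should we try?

This is hyperhydricity, most likely from repeated exposure to BAP in humid, poorly ventilated jars. I would drop BAP to 0.5 mg/L and switch to vented lids. Multiplication may fall a little, but threefold with healthy shoots beats fourfold with a third unusable.

These are the contributors, in the order I would tackle them:

- Cytokinin effects build over successive subcultures. If 0.5 mg/L BAP still gives glassy shoots, try meta-topolin at 0.5 to 1 mg/L, which is often gentler. Include about 0.1 mg/L IBA with either.
- Tight jars trap moisture and ethylene. Use filter lids without wrapping film, reduce to five or six shoots per jar, and transfer every four weeks.
- Soft gel supplies water too freely. Use 7 to 8 g/L agar, adjust to pH 5.7 to 5.8, and pour off condensate. If you use gellan gum or changed agar about three subcultures ago, suspect this first.
- Full-strength MS is high in ammonium. If the problem persists, use MS with half the ammonium nitrate, or Quoirin and Lepoivre salts.

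To find out what matters, compare your current conditions with lower BAP alone, vented lids alone, and both together, using five jars each. Start with normal-looking shoots and count healthy shoots per jar after four weeks. Allow two passages for the full benefit.

Discard badly affected shoots, since they seldom recover. Mildly affected tips often grow out normally after a passage on firm agar with little or no BAP. If the line stays glassy despite these changes, restart from an earlier stock or the mother plant.

For rooting, choose shoots 2 to 3 cm long with flat, opaque leaves. Give them half-strength MS with 0.5 to 1 mg/L IBA for five to seven days in darkness, then move them to hormone-free medium in the light.

Also check whether lights underneath are warming the shelf. Keeping jar bases slightly cooler than the lids lowers the humidity around the leaves.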